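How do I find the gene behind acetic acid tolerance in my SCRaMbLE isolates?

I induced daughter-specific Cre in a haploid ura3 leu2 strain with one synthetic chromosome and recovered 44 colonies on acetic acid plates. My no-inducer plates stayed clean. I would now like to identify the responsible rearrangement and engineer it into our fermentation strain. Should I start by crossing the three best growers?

First find out whether those three are rearranged at all. Clean control plates show that growth required induction, but they cannot measure background among induced cells. Recombination is often harmful, which favors mother cells that never expressed your Cre and cells with mutated Cre. Why such cells would tolerate stress only after induction is unexplained. Be prepared for over half your candidates to be unrearranged, although that guide comes from thin evidence with a different stress.

To check, test a random subset with primers flanking loxPsym sites, which can reveal inversions as well as deletions. Sequence several PCR negatives and inspect split reads and coverage. Calculate p + (1 − p)q, with p the fraction positive by PCR and q the fraction of sequenced negatives that prove rearranged. Give the counts and uncertainty too.

For better mapping material, repeat the selection this way:

1. Build a reporter with one promoter and start codon, followed by two opposed wild-type loxP sites enclosing convergent URA3 and LEU2, both lacking start codons. Cre inversion leaves a heritable Leu+ state, and loxP will not recombine with loxPsym.

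2. Pick an induction time by tracking viability and switching. In nonsynthetic cells, expect switching near 1% without inducer, 15% after four hours and 30% after a day.

3. Plate without leucine, on just enough acid to block the parent. This simultaneous selection makes the biggest difference. You should get few colonies, strongly enriched for rearrangements.

4. Genotype as above, since Leu+ records only Cre activity.

5. Now cross confirmed isolates to wild type. Use PCR tags that distinguish synthetic from native DNA to see which regions follow tolerance. Prioritize junctions found in independent isolates, and recreate them in the parent before touching your fermentation strain. Check neighboring transcripts too, as an inversion can suppress an intact gene by separating it from its 3′ untranslated region.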